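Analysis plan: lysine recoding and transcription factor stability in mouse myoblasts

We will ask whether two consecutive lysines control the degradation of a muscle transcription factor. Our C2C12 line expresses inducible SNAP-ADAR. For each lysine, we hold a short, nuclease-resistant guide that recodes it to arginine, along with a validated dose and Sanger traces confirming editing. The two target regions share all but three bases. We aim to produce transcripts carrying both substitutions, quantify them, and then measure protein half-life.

**Primary approach.** Both existing guides will be delivered in one transfection mix. Staggered delivery or a new dual-site guide would address competition that may well be absent. Although chemically durable, these guides appear to occupy the transcript only briefly, leaving an edited message that the other guide can bind.

**Conditions.** Induction will begin 24 hours before transfection and continue throughout. We will prepare untreated cells, each guide alone, the overlapping pair, and each guide with a non-overlapping partner that also recruits SNAP-ADAR. Each lysine guide will keep its validated dose, and all pairs will have the same total dose. This matching matters because guides bind covalently to a finite enzyme pool, whose exhaustion could resemble interference.

**Measurement.** Residual guides will be sequestered with complementary DNA before reverse transcription. Editing at each site will be calculated as G/(A+G) from Sanger peak heights in independent transfections.

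**Decision rules.**

1. If the overlapping pair performs about as well as the controls, we will retain co-transfection.
2. If editing falls with any partner, we will suspect limiting enzyme or delivery and titrate the dose.
3. If editing falls reproducibly only with the overlapping partner, we will try staggering or redesign.

**Double editing.** For site yields p and q, we will report the bounds max(0, p+q−1) and min(p, q). The product pq will be labeled as assuming independence. Because our hypothesis concerns proteins lacking both lysines, we will also sequence individual amplicons.

**Protein assay.** Both guides will be transfected again at 48 hours, and the half-life measurement will begin at about 72 hours. This allows old protein to be replaced while editing is maintained. The schedule derives from single-guide use and will be adjusted to this factor.

**Limitations.** Support for combining overlapping guides is narrow, and brief binding is an inference. Our matched pairs will establish whether the approach works in myoblasts, without showing that it is optimal.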